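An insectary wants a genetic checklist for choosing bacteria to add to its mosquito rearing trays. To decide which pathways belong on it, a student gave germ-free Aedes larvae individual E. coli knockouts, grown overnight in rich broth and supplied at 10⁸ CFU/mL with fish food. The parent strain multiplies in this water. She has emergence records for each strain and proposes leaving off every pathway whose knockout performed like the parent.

**1. Can her records justify leaving a pathway off the checklist?**

No. Larvae digest bacteria, and her inoculum supplied abundant biomass made in rich broth. This probably compensates for missing pathways. A mutant can look entirely normal at 10⁸ CFU/mL yet leave something like a third to a half of larvae short of adulthood when started low. She must retest every strain, because repeating only her hits would preserve the false negatives.

**2. How should she obtain suitable data?**

She should start low enough that nearly all bacterial biomass forms on the larval diet.

First, she pilots the parent at 10³, 10⁴, 10⁶ and 10⁸ CFU/mL, with axenic controls and a known defective mutant if available. She takes the lowest dose giving reliable development with the parent, using 10³ by default.

Next, she washes overnight cultures and dilutes them serially in sterile water. The volume to add is target density × final volume ÷ stock density. For 50 mL at 10³ CFU/mL, she includes 500 µL of a 10⁵ CFU/mL suspension, then plates to verify delivery.

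She tests all strains at that dose on equal rations, with 10⁸ as a rescue comparison. She counts CFU in water over time and in washed larvae, including fourth instars.

Finally, she records adults, stalled larvae, pupal deaths and development time. She analyzes adulthood with a binomial mixed model, with random effects for experiment and any shared flask.

**3. Which outcomes should put a pathway on the checklist?**

Impaired development with normal bacterial counts makes it a candidate, to be confirmed by complementation. Recovery at the high dose is consistent with compensation by biomass. Impairment with low counts is ambiguous and needs intermediate doses, while strains unable to multiply in the water cannot be judged from a low start. The supporting evidence is narrow and establishes neither the best dose nor the mechanism, so she must verify colonization under her own conditions.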